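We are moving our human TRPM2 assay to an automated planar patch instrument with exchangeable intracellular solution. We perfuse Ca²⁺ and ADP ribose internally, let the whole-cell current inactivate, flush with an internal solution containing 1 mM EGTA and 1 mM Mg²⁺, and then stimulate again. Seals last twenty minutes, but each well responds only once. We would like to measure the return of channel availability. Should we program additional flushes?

Extra flushes cannot take Ca²⁺ below that buffer's own level, around 1 nM, and inactivated human TRPM2 appears to keep Ca²⁺ bound even there. Aim for low picomolar Ca²⁺ by flushing with 10 mM CDTA. Remove Mg²⁺, which ties up CDTA, and ADP ribose, which stabilizes inactivation. Keep external Ca²⁺ out during the wash too.

Expect partial recovery at best. The evidence is qualitative and comes from excised patches, and slower internal exchange may hide the rapidly fading response. Check by giving the same well equally long EGTA and CDTA washes, probing after each.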